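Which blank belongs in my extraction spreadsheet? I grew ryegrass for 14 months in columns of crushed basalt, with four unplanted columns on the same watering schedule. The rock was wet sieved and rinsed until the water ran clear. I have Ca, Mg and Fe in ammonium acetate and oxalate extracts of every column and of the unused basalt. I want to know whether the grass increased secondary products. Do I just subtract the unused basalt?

Use the unplanted columns as your reference, and report the planted mean minus the unplanted mean, with its uncertainty. Fresh basalt can release more to both reagents than weathered basalt, probably because crushing creates reactive surfaces that leaching wears away. Sieving and rinsing do not prevent this. Subtracting unused rock thus mixes gains with a shrinking background and may give negative numbers despite real precipitation. List the starting and final amounts simply as acetate-extractable and oxalate-extractable. Your comparison shows how the grass changed those pools, but cannot alone establish how much secondary material formed.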